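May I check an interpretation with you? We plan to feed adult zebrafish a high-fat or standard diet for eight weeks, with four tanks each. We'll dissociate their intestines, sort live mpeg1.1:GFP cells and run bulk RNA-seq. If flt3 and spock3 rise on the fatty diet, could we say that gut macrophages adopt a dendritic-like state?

You would be reading an average over everything that shows one sign, and assuming that the sign means the same thing across tissues and treatments. When something else acquires or shares it, a change in the mixture can masquerade as a change in the target. Pinkness normally identifies infected root nodules, for example, but hormone-treated chickpeas make pink, uninfected ones, which can suggest that infection has increased.

Your equivalent would be more dendritic-like cells entering the green gate. They express flt3 and spock3, so both genes could rise with the macrophages unchanged.

In whole five-day larvae, those cells express mpeg1.1 themselves, as do metaphocytes, NK-like cells and neutrophils, so GFP and autofluorescence gates cannot define macrophages. I suspect a mixture in adult gut too, but you'll need to measure it. Sequence single green cells from both diets, assign identities using many genes besides those two, and sum macrophage counts per tank. Claim a change of state only if the rise appears within independently identified macrophages.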